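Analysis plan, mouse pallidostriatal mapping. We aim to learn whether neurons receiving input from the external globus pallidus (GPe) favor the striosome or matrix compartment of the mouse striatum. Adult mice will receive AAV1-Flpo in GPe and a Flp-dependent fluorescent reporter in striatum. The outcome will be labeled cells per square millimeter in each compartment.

In male rats, this design at 7 × 10^12 vg/mL labels matrix neurons almost exclusively, resembling GPe boutons despite the massive return projection from both compartments. Because results differ between labs and we are using mice, we will first compare our labeling with anterogradely labeled GPe boutons and, in separate animals, retrograde FluoroGold labeling from the same coordinates. Agreement with boutons cannot exclude selective retrograde uptake. If labeling follows boutons rather than FluoroGold, we will analyze the cells as putative recipients. Otherwise, we will change mapping methods.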